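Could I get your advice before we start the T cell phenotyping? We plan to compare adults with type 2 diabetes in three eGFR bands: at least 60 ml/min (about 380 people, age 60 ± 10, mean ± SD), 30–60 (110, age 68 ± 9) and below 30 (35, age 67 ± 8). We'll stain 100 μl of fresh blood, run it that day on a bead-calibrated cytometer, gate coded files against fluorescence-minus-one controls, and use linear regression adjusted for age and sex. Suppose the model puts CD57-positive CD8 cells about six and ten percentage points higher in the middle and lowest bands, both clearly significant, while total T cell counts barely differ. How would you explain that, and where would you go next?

Age deserves attention first, since CD57-positive CD8 cells accumulate over life and the reference group is seven to eight years younger. At a rough slope of 0.3–0.5 percentage points per year, that gap would produce about two to four points before adjustment. Age is accurately measured and the distributions overlap substantially, so regression should remove most of this, with curvature leaving perhaps a point. The lowest band is also no older than the middle band, yet has the higher estimate. Residual ageing is therefore an unlikely explanation for six and ten points.

Cytomegalovirus is another candidate, because carriers can have roughly 15–20 points more of these cells. Explaining ten points would nevertheless require seroprevalence to differ by about 50 percentage points or more after age adjustment. That is implausible in older adults from one clinical population, although a smaller imbalance could contribute.

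Stable total T cell counts do not conflict with the finding. Differentiated cells can expand while naive cells decline, leaving the total nearly unchanged. A higher percentage could reflect either process, which absolute subset counts would distinguish.

The likeliest reading is a real association between poorer kidney function and a more differentiated, senescence-like CD8 compartment, beyond that expected from age and sex. Chronic inflammation, uraemic stress and reduced naive cell supply are plausible contributors, although the direction of causation remains open and the step between the two lower bands is imprecise with only 35 people in the lowest. The study can proceed, with absolute subset counts, CD28, CD27, CCR7 and CD45RA in the panel, and plasma saved for cytomegalovirus serology and inflammatory markers. The next analysis should treat eGFR continuously and account for diabetes duration, HbA1c and albuminuria. Follow-up could then test whether CD57 predicts kidney decline or rises after it.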